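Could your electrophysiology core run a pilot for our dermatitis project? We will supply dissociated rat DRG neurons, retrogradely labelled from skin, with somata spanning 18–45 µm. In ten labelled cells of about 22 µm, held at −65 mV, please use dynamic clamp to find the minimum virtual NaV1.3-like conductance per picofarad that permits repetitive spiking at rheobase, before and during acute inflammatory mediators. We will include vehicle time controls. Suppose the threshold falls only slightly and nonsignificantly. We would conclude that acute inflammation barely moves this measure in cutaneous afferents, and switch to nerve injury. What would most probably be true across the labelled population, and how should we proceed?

The usual expectation is that small neurons, being mostly nociceptors, respond most to inflammatory mediators. If they barely shift, larger cells should shift even less, and moving to nerve injury would follow.

Could the larger cells be the ones that move? This assay measures how much added sodium conductance tips a cell into repetitive firing, which depends on the balance of inward and outward currents near threshold. Small neurons rely heavily on NaV1.8, which activates at relatively depolarised voltages. Mediators could enhance that current without much changing the requirement for a virtual conductance operating at lower voltages. Some small cells also fire repetitively already, leaving little room for a fall. Larger neurons are often held to a single spike by low-threshold potassium currents, including Kv1 and M current. Mediators can suppress M current and enhance the hyperpolarisation-activated current, and receptors for them are not confined to the smallest cells. That gives larger neurons both a plausible mechanism and room to shift.

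Vehicle controls cover rundown, and retrograde labelling establishes skin origin. Dividing by capacitance corrects for membrane area, but not for different channel complements. Ten cells give limited precision, yet adding more at 22 µm would still leave most of the 18 to 45 µm range untested.

My expectation, held with moderate confidence, is that the effect depends on size, with little change in small cells and a clearer fall in medium and large ones. I would postpone the switch and run the same paired pilot with about ten cells each in small, medium and large groups, estimating the change and its confidence interval by size.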